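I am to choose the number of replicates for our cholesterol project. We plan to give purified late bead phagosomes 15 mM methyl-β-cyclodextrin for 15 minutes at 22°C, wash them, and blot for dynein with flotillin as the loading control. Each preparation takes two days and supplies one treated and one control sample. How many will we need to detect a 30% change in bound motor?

Before estimating scatter, I should ask whether our yardstick survives the experiment. When a treatment alters the standard, the error enters every replicate in the same direction, and repetition only makes it more convincing. Plant biologists meet this when the reducing agent meant to set a peroxide sensor's minimum oxidises it instead in certain leaves, probably by provoking peroxide production. Their samples then look less oxidised than they are.

Our standard is flotillin, a resident of cholesterol-rich membrane. If it washes away, dynein will read high, and even a real 30% loss could appear as a gain.

That is a live risk. Extraction can take about half the flotillin and Rab7 off late phagosomes while leaving dynein attached but less clustered. Either reference would then give a false doubling, and transport could fail with every motor present. Not all labs agree, so I need our own retention figures.

I'll run a pilot at 0, 10, 15 and 30 mM, loading equal bead numbers by optical density at 600 nm against a standard curve. I'll quantify each protein separately in the linear range, and base the replicate number on how much the treated-to-control change in dynein per bead varies between preparations.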